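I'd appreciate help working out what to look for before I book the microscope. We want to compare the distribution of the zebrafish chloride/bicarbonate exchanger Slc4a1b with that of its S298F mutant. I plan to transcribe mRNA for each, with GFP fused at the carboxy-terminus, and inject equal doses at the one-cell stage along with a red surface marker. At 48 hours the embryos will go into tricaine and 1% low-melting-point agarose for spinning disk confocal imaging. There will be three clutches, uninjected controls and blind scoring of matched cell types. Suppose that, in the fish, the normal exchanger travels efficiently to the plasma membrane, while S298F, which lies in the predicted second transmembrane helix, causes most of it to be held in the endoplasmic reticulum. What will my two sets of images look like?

Imaging injected mRNA works best with early embryos and stable reporters. By 48 hours most transcript has gone, so the method relies on protein made earlier. A folded anion exchanger at the surface can reasonably persist, whereas an ER-retained one may be degraded faster. Losing the comparison would require the mutant to fall to autofluorescence levels. Dimming is likely, but retention does not necessarily mean rapid destruction, and a look at siblings at 24 hours would help interpret a weak signal.

Localization scoring also relies on cells having enough cytoplasm to separate ER from surface, as spread cultured cells do. Small neurons offer little, but broad epidermal cells and muscle fibres offer plenty, and injected mRNA reaches both. The carboxy-terminal GFP faces the cytosol in either location, so luminal conditions will not bias its fluorescence.

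The wild-type images should therefore show thin green cell outlines coinciding with the red marker, probably basolateral in epithelia, with a few internal puncta. S298F should show a probably fainter perinuclear ring and lacy cytoplasmic network inside the red outline, with dark nuclei and little surface overlap. Single optical sections through large superficial cells should show the difference best, as a lower surface-to-interior green ratio in the mutant.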